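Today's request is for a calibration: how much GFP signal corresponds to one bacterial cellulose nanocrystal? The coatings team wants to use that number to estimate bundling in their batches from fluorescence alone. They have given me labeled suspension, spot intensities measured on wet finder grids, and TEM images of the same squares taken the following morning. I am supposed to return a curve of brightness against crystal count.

The obvious start is to overlay the images and plot each intensity against the nearest crystal count. However, those grids dried between microscopes, and drying moves and clumps crystals. A bundle in TEM might have been several separate spots when its brightness was measured. No alignment can undo that, and measuring dried grids would sharply weaken the GFP.

Unless the neighbor patterns clearly agree, I need new image pairs with the crystals held in 1% gelatin, where they stay apart, bright and visible to TEM. I will blend equal masses of 0.002 mg/mL suspension and 2% gelatin, give the blend 15 minutes at 45 °C, and bring it to room temperature. Each finder grid gets 5 µL, 2 minutes to settle, and a blot. Fluorescence follows promptly at fixed settings, then drying and TEM without rewetting.

Only spots whose surroundings match will enter the curve, with background checked on a gelatin blank. This preparation can reveal single crystals, but the fraction detected is not established. I will therefore look for crystals lacking a spot, and test whether brightness really tracks count before promising a calibration.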